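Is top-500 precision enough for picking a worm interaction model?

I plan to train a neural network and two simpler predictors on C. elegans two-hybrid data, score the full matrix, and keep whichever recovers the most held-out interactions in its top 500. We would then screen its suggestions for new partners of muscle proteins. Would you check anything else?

Your matrix holds two kinds of prediction: proteins binding themselves, on the diagonal, and proteins binding others. In a human two-hybrid map, self-pairs are positive about forty times as often, which probably explains how a model can score well while suggesting hardly any partners. Worm data may differ, so count the self-pairs in each top 500.

If there are many, evaluate them separately. Delete them from the held-out positives, mask them and training pairs among the candidates, and recalculate precision on a new top 500. Screen the winner of that comparison, using its masked list.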